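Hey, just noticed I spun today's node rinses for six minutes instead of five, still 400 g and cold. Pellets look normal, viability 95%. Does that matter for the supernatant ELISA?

No, that doesn't matter, so run the ELISA as planned. One extra minute at 400 g in the cold won't pellet soluble protein or meaningfully damage cells, and your normal pellets and 95% viability fit with that. Note the six minutes in your log and analyze these alongside your other samples.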